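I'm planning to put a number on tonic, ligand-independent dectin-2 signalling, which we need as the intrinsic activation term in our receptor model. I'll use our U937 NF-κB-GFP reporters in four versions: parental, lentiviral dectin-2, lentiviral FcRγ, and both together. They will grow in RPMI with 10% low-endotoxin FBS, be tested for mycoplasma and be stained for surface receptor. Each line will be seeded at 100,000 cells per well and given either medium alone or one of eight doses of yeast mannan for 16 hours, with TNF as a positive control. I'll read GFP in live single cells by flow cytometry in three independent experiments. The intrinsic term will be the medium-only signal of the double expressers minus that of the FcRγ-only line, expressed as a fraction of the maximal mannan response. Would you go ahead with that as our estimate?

Your subtraction measures the extra signal that comes with expressing dectin-2, and calling that intrinsic requires the medium-only wells to contain nothing it binds. Much of the design is reassuring. The FcRγ-only line accounts for reporter background and adaptor expression, low-endotoxin serum and mycoplasma testing reduce the obvious microbial stimuli, and gating on live single cells limits artefacts from debris and clumps.

But leaving out mannan does not make a well free of ligand. Dectin-2 recognises high-mannose structures, which can occur on glycoproteins in 10% FBS, on the U937 cells themselves and in material released by dying cells. At 100,000 cells per well for 16 hours, there is plenty of opportunity for contact. Any resulting signal would need both dectin-2 and FcRγ, so it would survive your subtraction and look exactly like tonic activity. GFP is also stable enough to carry over stimulation from the maintenance flask. I cannot say how large this contribution is, but it could be most of a small baseline, and none of the four lines would reveal it.

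Serum-free medium would leave the cells' own glycans and could shift NF-κB activity by itself. Chelating calcium would disrupt signalling as well as binding, and a blocking antibody might cluster the receptor. The cleaner separation is to disable the sugar-binding site, changing its EPN motif to QPD, which should remove mannose recognition while preserving association with FcRγ.

So I would not use the estimate as it stands. I would add a fifth line carrying that mutant with FcRγ, and take its medium-only signal minus that of the FcRγ-only line, as a fraction of the wild-type maximal mannan response. Compare mutant and wild type at matched surface staining, since poor folding or trafficking would falsely lower the term. Also confirm that the mutant fails to respond across your mannan doses while still responding to TNF.

If its baseline matches wild type, your original number was probably sound. If it falls, I would be fairly confident that the lost portion reflects ligands in the culture, and only the remainder belongs in your intrinsic term.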